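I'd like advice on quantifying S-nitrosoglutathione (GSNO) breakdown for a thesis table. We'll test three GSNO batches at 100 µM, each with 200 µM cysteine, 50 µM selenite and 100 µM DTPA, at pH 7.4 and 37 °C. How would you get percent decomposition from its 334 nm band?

You'll be measuring a weak absorber amid other chemicals, and an instrument can't tell whose absorbance it is recording. Microbiologists estimating dipicolinic acid in spore extracts can miss its near absence, because unidentified material absorbs at the same wavelength. Your reaction products can likewise conceal the absence of GSNO, making all three batches seem only partly decomposed.

With this much selenite, GSNO disappears within minutes, and then secondary products drive A334 back up to a stable level. Subtracting A500 won't remove them. Scan GSNO alone, add selenite and then cysteine, and immediately take spectra every 30 seconds for 30 minutes. Tabulate the percentage drop in A334 − A500 at its minimum, as a lower bound, and state whether the band had vanished.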